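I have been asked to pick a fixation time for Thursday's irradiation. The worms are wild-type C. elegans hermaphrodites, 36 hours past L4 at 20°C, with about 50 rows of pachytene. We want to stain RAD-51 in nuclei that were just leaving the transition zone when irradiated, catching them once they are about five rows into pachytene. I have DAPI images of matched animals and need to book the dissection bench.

Can I count an hour per row? That would fail within the last 20 rows of pachytene, where nuclei drop to roughly 0.8 and then 0.57 rows per hour, and journeys take about half as long again. But my nuclei finish some 45 rows from the end. Their whole path lies in early prophase, where the untreated speed is near 1.2, and over five rows the difference amounts to less than an hour. The ordinary estimate will do. I'll book the bench for five hours after irradiation.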